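Consistent images of long mitochondria might persuade a hasty reader that plant mitochondria are normally long. But the dye MitoTracker Red can itself make them look elongated, possibly through altered membrane voltage or nonspecific binding. Every stained sample shares the bias. In general, a probe can change the property that it reports.

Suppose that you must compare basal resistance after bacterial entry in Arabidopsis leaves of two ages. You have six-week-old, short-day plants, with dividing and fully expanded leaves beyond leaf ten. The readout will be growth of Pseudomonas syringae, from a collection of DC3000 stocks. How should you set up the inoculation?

The inoculum is also a probe that acts on living tissue.

| Imaging | Infection |
|---|---|
| Dye | Wild-type DC3000, which makes coronatine |
| Native shape | Basal resistance |
| Exaggerated length | Understated age difference |
| Unstained reporter plants | Leaves given a coronatine-deficient strain |

The match is imperfect: you cannot omit this probe, since its growth is the readout, so you omit its suspect activity.

Wild-type DC3000 can grow equally at both ages although young leaves support more of a coronatine-deficient mutant. Coronatine probably hides the gap by suppressing salicylic acid defenses. Other labs report mixed results, so test for this.

Infiltrate an existing mutant and its parent separately at OD600 0.0002 in 10 mM MgCl₂. Verify equal starting counts, then take eight samples per age and strain at 48 hours. Run three experiments, treating the mutant's young-minus-mature difference in log counts as primary.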